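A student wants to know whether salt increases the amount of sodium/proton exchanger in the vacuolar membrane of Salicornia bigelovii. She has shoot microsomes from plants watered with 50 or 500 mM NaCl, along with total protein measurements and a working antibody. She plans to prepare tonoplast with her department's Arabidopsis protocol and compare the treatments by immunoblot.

**Why does the usual collection above 22% sucrose fall short?**
It assumes tonoplast is the lightest membrane. In these shoots it bands at an estimated 1.11–1.13 g/mL (26–31% w/w sucrose), so most sinks through.

**How could that distort her comparison?**
She would measure a small, possibly unrepresentative portion, and could mistake differences in recovery for regulation of the exchanger.

**What should she do first?**
She should run each treatment on a continuous 20–45% gradient, locate V-ATPase by immunoblot, measure the peak's density by refractometry, and collect between steps bracketing it.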